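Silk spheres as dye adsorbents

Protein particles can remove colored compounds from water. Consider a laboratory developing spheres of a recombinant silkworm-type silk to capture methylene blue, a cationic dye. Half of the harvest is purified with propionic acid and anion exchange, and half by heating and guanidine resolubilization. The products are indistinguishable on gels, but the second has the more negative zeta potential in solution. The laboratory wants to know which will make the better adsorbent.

The choice should rest on the assembled spheres. Salting-out buries some residues and exposes others, so the order of charge in solution need not survive. Acid-extracted silk that has bypassed guanidine can start out less negative and produce spheres about twice as negative. Extra beta-sheet in the stock may hinder packing, although nonprotein contaminants could also contribute. A protein gel reveals neither.

First, compare the stocks by infrared spectroscopy or circular dichroism. For the latter, bring both to about 1 mg/ml, since dilution increases disorder. Do this before assembly, as finished spheres can have similar beta-sheet contents despite different origins.

Second, prepare spheres in parallel by combining one volume of silk with ten volumes of 2 M potassium phosphate at pH 8. More dilute silk gives smaller particles but should not be expected to equalize their charge.

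Third, and most importantly, determine the zeta potential of the washed spheres in 10 mM NaCl and view them by electron microscopy. The more negative, porous preparation is the provisional favorite.

Fourth, incubate 1 mg of spheres overnight in 1 ml of 25 µg/ml aqueous dye, pellet them, and calculate:

Uptake = (initial concentration − supernatant concentration) × volume / sphere mass.

Treat a neutral compound identically. An advantage restricted to the cationic dye suggests electrostatic binding beyond any gain in area.

Finally, if the acid stock performs better, use it unchanged. Where smaller, smooth particles matter more, precipitate it with 20% ammonium sulfate, dissolve the pellet in 6 M guanidine thiocyanate, and dialyze against 10 mM Tris at pH 7.5. This treatment brings the two stocks' spheres together in size and appearance. Whether charge and uptake also converge is unknown, so measure both again.

Support for this behavior is preliminary and concerns one silk binding doxorubicin. Hydrophobic binding probably contributes as well. Each new silk and dye therefore needs its own uptake test and a separate measurement of release.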